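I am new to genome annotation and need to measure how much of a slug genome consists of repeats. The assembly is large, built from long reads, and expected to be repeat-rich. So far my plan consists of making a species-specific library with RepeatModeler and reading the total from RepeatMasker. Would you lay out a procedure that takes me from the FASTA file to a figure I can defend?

The most important change is to give tandem repeats a search of their own with Tandem Repeats Finder (TRF).

In the large long-read assembly of the slug Deroceras laeve, your proposed workflow misses the majority of tandem sequence. Nothing looks wrong in its summary, which shows a credible total, a few percent simple repeats and virtually no satellites. Yet TRF contributes a further quarter or more of the assembly. If your slug is another species, its shortfall could be quite different, so treat this as the reason to search and let your own data supply the number.

1. **Annotate as planned.** Build the library and run RepeatMasker. This covers interspersed elements such as transposons.

2. **Make a second FASTA file.** A serviceable preparation is to overwrite the interspersed repeats with Ns, so the next search will not recount them. Leave your original intact.

3. **Run standalone TRF on the second file.** It works directly from the sequence without a library. Log every setting. The maximum period determines the longest repeat unit that can appear in the output.

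4. **Remove redundancy.** Sort the hits by position and merge those that overlap, as a single array can turn up under several periods.

5. **Compute the total.** Count the bases lying in a TRF interval, a RepeatMasker interval or both, each base once. Divide by the length of the assembly.

6. **Measure the gain.** Take away the bases RepeatMasker covers unaided, including simple repeats and low-complexity sequence. What remains tells readers how strongly the figure depends on TRF.

Present that remainder as a distinct category, explain how you counted it, and quote the result of step 5 as your repeat content.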